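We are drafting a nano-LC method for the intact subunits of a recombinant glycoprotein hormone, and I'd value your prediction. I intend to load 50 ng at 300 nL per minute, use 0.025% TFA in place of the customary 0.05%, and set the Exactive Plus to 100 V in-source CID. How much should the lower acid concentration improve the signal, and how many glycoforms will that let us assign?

You are asking one change to improve both intensity and interpretability, and those can move separately. Using less of an additive may let more ions form while leaving just as large a share of them carrying it. They stay that way unless some later stage gives them enough energy, which a large voltage alone doesn't guarantee.

So I expect your TFA adducts to grow along with the real peaks. The signal may rise two- to fivefold, but with adducts still at 30% or more. I can't predict a glycoform count, except that overlapping satellites will spoil some assignments and may suggest false ones.

Your source setting is unlikely to rescue this. On the Exactive Plus, even 100 V can leave the adduct level where it started. What works is All Ion Fragmentation, whose minimum of 10 eV leaves only about 3%. The likely reason is better energy transfer in the nitrogen-filled cell, though the comparison is imperfect and limited to one protein.

Turn that on, and verify against a run without it that sialic acid loss hasn't increased. If you can accept earlier elution and some subunit overlap, also move to 0.05% difluoroacetic acid. Make that a complete replacement, because even a half-and-half mixture still produces TFA adducts.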